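How much can a spot tell you about what made it? In gas detectors that map radioactive particles in resin slices, air pockets and dust also produce hotspots, probably by electrical discharge. They swell the count unless someone checks which signals hold steady over time.

Microbiologists meet similar impostors. When viruses burst bacteria, mutants unable to make biofilm can still clump, and software that counts dark patches credits them with biofilm. In both fields, unrelated processes draw much the same picture, and separating them takes further evidence.

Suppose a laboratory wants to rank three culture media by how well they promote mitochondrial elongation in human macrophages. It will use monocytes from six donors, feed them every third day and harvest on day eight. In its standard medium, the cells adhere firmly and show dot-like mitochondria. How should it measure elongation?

The handy choice, form factor, also judges by appearance alone. It gives a circle 1 and any departure from a circle more, whatever the reason. Here the false hotspot would be a dividing mitochondrion, its waist blurred by the light microscope. Two equal touching circles score 2, beating a threefold-elongated rod at about 1.5. A medium that breaks mitochondria up might therefore win.

When mitochondria begin as dots, a higher score can accompany fragmentation, probably through budding. The evidence is limited and comes from acid-stressed macrophages, so these media need their own check. Fix cells for transmission electron microscopy on day eight, alongside those for fluorescence. Record the greatest edge-to-edge distance of 100–150 mitochondrial profiles per medium, and compare both distributions and donor means. Credit a medium with elongation only if profiles lengthen and the images show continuous tubules.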